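A hasty reader takes a correct Southern blot and correct sequencing as proof that a mutation replaced one copy of a mouse gene. But a duplication can leave a normal copy alongside it. Both tests overlook this, since the other chromosome gives normal signal anyway.

In flies, two gene-activating constructs at different genomic sites can produce the same behavioural defect. That looks like replication, yet the enhancer fragment they both carry can itself be responsible, by an unknown mechanism. Each pair has one flaw in common.

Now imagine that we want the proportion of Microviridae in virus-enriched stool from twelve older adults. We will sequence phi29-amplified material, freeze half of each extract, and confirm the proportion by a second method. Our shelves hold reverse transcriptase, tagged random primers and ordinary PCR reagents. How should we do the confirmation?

We are choosing a corroborating test, and one that inherits the first test's weakness will echo its error. Those shelves suggest single-primer amplification, SISPA. But phi29 favours small single-stranded circles, and SISPA may prefer single strands too. That preference would travel between methods like the enhancer, and we would certify an inflated share as confidently as that mouse.

Tagged reverse transcription followed directly by PCR can give just as much Microviridae as phi29, with no second-strand step. Published experience is mixed, so check against something independent. Make single-strand-compatible libraries from the frozen halves without preamplification, including known single- and double-stranded spike-ins. Avoid standard unamplified libraries, which undercount single-stranded genomes.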